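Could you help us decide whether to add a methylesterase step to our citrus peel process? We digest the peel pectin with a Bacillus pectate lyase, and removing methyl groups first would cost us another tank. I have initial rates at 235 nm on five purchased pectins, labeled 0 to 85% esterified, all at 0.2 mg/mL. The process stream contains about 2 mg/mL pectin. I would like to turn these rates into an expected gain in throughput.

The usual calculation reads the gain off a plot of rate against labeled degree of methylation (DM), which credits methylation with every difference between bottles. Chain length differs too, and can be the stronger predictor, with shorter pectins often cut faster. Methylation can also shift Km tenfold while moving Vmax much less, so a gain at 0.2 mg/mL may vanish or reverse in your tank. Settle both points before costing anything.

1. Expand to roughly fifteen pectins, including polygalacturonic acid, your own peel pectin and different products of similar DM. Omit rhamnogalacturonans, which have another backbone.

2. Obtain apparent number-average molecular weights (Mn) by size-exclusion chromatography against pullulan, watching for broad or low-mass peaks.

3. Assay galacturonic acid (GalA) colorimetrically, and methanol and acetate after saponification. As molar percentages of GalA, these give DM and degree of acetylation (DA).

4. Collect initial rates at 0.5 mg/mL, pH 8 and 1 mM calcium.

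5. Convert each predictor to z = (value − mean)/SD and fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. Compare the size and methylation terms. The size effect is correlational, and your enzyme may lack it.

6. Confirm that DM and Mn are not strongly correlated, then refit without each pectin in turn. If you can get only a few products, compare those of similar size instead.

7. Take three pectins of similarly high Mn, near 0, 55 and 80% DM, through 0.01–2 mg/mL. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km. Without an approach to saturation, report only the initial slope. A downturn at the top may be calcium-induced thickening.

8. Plot rate against measured DM, noting Mn and concentration.

Estimate your gain from the size-matched rates at 2 mg/mL. If it looks worth a tank, confirm it on your own stream with and without esterase.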